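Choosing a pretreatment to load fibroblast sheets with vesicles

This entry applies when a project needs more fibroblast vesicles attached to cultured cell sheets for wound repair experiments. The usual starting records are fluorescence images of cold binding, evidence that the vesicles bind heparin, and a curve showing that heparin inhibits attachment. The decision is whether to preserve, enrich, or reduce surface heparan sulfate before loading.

1. Set imaging gain on a heparinase-treated pilot, keeping 0.1 to 5 times control linear. Removing heparan sulfate from either surface can boost attachment around 2- to 2.5-fold, and saturation could conceal your best pretreatment.
2. Digest sheets and vesicles separately, confirm removal, and compare cold binding with mocks at equal particle counts. Heparin inhibition cannot guide the choice, because it also occurs where heparan sulfate impedes attachment.
3. Choose removal if binding climbs and preservation if it drops. Recheck every new pairing, because outcomes are inconsistent between laboratories.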